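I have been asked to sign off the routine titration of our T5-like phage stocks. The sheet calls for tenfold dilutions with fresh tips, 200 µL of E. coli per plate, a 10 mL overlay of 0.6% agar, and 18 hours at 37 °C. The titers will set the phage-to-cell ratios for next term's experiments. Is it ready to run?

I notice that a particle only gets counted if its progeny can work their way out through a solid layer. Any measurement of that sort may depend on the layer as well as the sample, probably because a dense network limits how far things travel in the time allowed.

Our layer is 0.6% agar, which is customary but firm. With this kind of phage I should expect plaques about a millimeter across and a titer that is low by a factor of around three. Replicates would agree nicely, since all would share the loss. We would then add more phage per cell than we believed in every experiment.

So I won't sign yet. Standard 0.5–0.75% overlays can undercount severalfold, and agarose is no cure, because even at 0.3% it gives plaques about half the width of those in agar, and fewer of them. I will rewrite the sheet for 0.3% ordinary agar on a 1.5% base. Then I will run duplicate plates at 0.2%, 0.3% and 0.5% in three independent trials, keeping host density and volume constant. If the two softest agree, I will fix the recipe at 0.3%.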